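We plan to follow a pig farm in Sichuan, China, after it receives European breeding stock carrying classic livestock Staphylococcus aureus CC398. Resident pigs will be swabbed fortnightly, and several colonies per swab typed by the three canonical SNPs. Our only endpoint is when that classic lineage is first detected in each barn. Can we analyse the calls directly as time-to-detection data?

Best answer: You are using a marker that sees only part of a broader class, which causes undercounting whenever it stands for the whole class. In fetal mouse ovaries, for example, staining for a late-arriving protein misses many young bridges between germ cells.

The equivalent here is China's separate animal-adapted CC398 clade, which types as "human" and takes regional animal genomes, supported by gene content, to recognise. Your resident pigs may well carry it.

However, your endpoint concerns only the classic lineage, which is exactly what these SNPs identify. A regional isolate and a truly human-associated isolate are both correctly scored as "not classic", so confusing them cannot move a detection date. Use the calls as planned, treating each barn's first detectable carriage as falling between its last negative and first positive visits.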